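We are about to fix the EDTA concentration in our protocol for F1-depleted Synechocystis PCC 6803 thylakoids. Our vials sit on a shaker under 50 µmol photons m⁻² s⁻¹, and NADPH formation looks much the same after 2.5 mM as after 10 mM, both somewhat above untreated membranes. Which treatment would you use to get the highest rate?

Use 10 mM, wash into MgCl₂ buffer, and then add back purified phycobilisomes. EDTA removes these antennae together with F1, so your doses look alike because weaker light capture offsets stronger uncoupling. Expect roughly twice the unstripped rate with restoration, versus a third extra without it.

Start with about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in 1 mL, controls included. Incubate for 20 minutes in the dark, pellet, and assay, adding more until the rate stops improving. Less EDTA might suffice, but compare doses only after restoration.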